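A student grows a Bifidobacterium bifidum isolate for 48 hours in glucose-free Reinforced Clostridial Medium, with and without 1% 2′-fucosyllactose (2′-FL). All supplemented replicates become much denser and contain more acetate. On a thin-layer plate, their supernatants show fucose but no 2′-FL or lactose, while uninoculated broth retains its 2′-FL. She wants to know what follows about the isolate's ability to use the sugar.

Write the area under a growth curve in medium m as A(m) = B(m) + G(m), where B comes from the basal nutrients and G is the gain from 2′-FL. The no-sugar culture measures B, so subtraction estimates G.

A gain requires both that the strain has the machinery and that the medium lets it contribute. As a simple model, G(m) = C × E(m), where C is 1 for a capable strain and 0 otherwise, and E is the benefit realised in that medium.

If G is zero, either factor could be zero. That is why a negative calls for residual sugar measurement and a second base, such as yeast-Casitone medium, particularly when a GH95 fucosidase is secreted or paired with a fucosyllactose transporter.

Here G is positive, so neither factor is zero and nothing has been hidden. The vanished 2′-FL ties the gain to the substrate, the intact blank excludes spontaneous breakdown, and the acetate confirms fermentation. Leftover fucose fits consumption of the lactose portion.

One medium therefore suffices. She should record a user in this broth, with 2′-FL depleted and fucose remaining.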